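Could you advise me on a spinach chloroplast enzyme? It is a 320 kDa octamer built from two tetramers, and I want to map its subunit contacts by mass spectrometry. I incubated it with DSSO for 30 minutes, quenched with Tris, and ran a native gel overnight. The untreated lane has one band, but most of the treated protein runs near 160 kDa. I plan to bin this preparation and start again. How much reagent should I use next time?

Keep the preparation until you have tested it by size-exclusion chromatography. DSSO treatment can make a weakly joined complex separate during electrophoresis while it remains whole in solution. How often this happens is unknown, so check yours directly.

Inject treated and untreated enzyme at similar concentrations, in physiological buffer, onto one column that resolves 160, 320 and 640 kDa. If the peaks coincide, collect the treated peak and digest it. If extra species appear, save the well-resolved octamer fractions. Start again only if you recover too little.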